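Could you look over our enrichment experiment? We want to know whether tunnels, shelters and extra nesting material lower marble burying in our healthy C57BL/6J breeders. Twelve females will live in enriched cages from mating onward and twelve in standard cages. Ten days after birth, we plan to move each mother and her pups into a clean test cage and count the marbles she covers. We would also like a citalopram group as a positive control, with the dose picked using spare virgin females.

Test the mothers without their pups. A C57BL/6J dam with her litter buries about one marble in 20, and often none, so even very effective enrichment would have almost nothing to reduce. The pups' presence causes this, and it happens in a clean cage just as it does at home.

1. Check your setup with five to eight untreated, standard-housed dams tested with pups and a similar number tested without. Look for zero to two marbles in the first group and clearly more in the second before proceeding.
2. For the main experiment, standardize litters to six and keep your day 10 test.
3. Put each dam alone in a cage with 5 cm of sawdust, using identical test cages for both housing groups. Keep her pups warm in another room.
4. Wait 30 minutes, then add 20 marbles.
5. After 20 minutes, have someone unaware of her housing count the marbles at least two-thirds covered. Reunite the family.
6. Compare enriched and standard-housed dams, all separated for the same time.

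For the positive control, give additional standard-housed dams citalopram at 5 mg/kg/day intraperitoneally for five days, ending 30 minutes before testing, alongside vehicle-injected dams separated in the same way. Expect it to bring burying down to about the level of a mother with her pups.

That regimen has no detectable effect in virgin females, so your dose screen would reject a dose that works. My own hunch is that lactation makes mice more sensitive to such antidepressants, though the drug might simply be softening the upset of separation. Let enrichment stand or fall on its own comparison in dams.

Drop the virgin screen, book a second room for the litters, and report your outcome as burying during pup separation.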